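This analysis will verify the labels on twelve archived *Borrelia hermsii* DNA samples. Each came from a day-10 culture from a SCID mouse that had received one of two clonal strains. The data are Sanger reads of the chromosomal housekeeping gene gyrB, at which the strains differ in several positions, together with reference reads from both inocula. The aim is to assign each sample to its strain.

The obvious approach is to match each read to the inoculum references, and we will use it. Matching would be insufficient for establishing serotype purity, because the vmp expression locus switches even without antibodies and most day-10 cultures are likely to be mixed there. Our marker, however, is gyrB, which vmp switching leaves unchanged. Founder and switched cells will give the same read. We will therefore trim poor-quality ends, align the reads, assign each strain from the distinguishing positions, and report any disagreement with the tube label.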